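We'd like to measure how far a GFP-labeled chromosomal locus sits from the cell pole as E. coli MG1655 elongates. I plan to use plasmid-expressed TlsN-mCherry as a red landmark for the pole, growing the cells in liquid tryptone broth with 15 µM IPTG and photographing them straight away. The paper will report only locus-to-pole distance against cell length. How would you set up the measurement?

Use the marker as planned, since TlsN-mCherry forms polar foci under those conditions. The choice of tag becomes a problem when someone takes those foci to mean that the peptide localizes unaided, because TlsN forms almost none with monomeric sfGFP. You need only a red spot at the pole, and it marks that position equally well whatever mCherry contributes.

1. Image multicolor beads to align the red and green channels.
2. Take phase-contrast and both fluorescence images in quick succession, so the locus has little time to move.
3. Outline each cell, measure its length, and fit the center of every spot.
4. Keep cells with a clear red focus at an end, and record how many are excluded.
5. Measure along the long axis from that focus to each green spot, with a rule set beforehand for cells marked at both ends.

Repeat this with independent cultures and plot distance against cell length. Describe TlsN-mCherry in your methods as a polar marker, and go ahead without building further fusions.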